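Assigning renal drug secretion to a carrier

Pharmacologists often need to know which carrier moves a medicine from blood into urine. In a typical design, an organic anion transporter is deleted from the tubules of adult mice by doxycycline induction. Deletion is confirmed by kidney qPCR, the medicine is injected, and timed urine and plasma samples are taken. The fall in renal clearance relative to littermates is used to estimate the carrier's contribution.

Testing as soon as mRNA falls can understate that contribution, because stable carriers may persist for weeks in cortical tubules. Schedule clearance about five weeks after induction begins, repeating doxycycline on days 28–30. Immunoblot membranes from dissected cortex, and look for a normalized signal near one tenth of control before interpreting clearance. Include a higher substrate load, since spare capacity can disguise the deficit; dietary protein serves this purpose for amino acid carriers. The interval is extrapolated from a single transporter, so confirm it by following protein loss in pilot animals.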